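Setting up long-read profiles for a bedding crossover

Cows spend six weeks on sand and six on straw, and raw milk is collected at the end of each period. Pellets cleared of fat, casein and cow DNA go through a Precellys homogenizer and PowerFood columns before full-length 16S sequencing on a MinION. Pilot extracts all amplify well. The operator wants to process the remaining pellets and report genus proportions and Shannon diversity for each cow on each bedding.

Add an enzyme digestion before the homogenizer. Suspend each pellet in 450 µL Solution MBL with 100 U mutanolysin and lysozyme, and shake at 350 rpm for 30 minutes at 37 °C. The lysozyme dose is uncertain, but 25 µg/mL final is reasonable if held constant. Add 10 µL proteinase K (12.5 mg/mL) and shake for 30 minutes at 55 °C. Heat at 70 °C for 10 minutes, then beat and column-purify.

Even forceful beating alone tends to understate Staphylococcus, Streptococcus and Shannon diversity, probably because some walls survive unless weakened first. Other cells supply enough template for good amplification. Neither longer reads nor pairing within cows restores DNA that was never released.

Next, try gentle and hard Precellys programs on digested portions of a whole-cell mock community containing staphylococci, streptococci, Gram-negatives and Corynebacterium. Keep whichever comes nearest the known composition, since more force can reduce accuracy.

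Findings vary among laboratories, so extract replicates of one milk with and without digestion, and see whether the profiles differ beyond replicate scatter.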